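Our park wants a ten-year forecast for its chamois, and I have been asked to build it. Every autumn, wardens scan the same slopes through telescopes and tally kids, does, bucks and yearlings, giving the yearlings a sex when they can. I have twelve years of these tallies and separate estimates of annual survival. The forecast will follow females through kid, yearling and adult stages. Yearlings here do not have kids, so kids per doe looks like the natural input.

Before using it, I should ask what a warden's "doe" contains. Across a valley, a yearling of either sex can pass for one. The yearling column holds only those that were recognized, and the rest depress kids per doe by an amount that shifts with observer and conditions. No fixed adjustment will remove that.

First, I'll compare female yearlings with half the previous autumn's kids times kid survival, in years of comparable coverage. Repeated deficits would suggest mislabeling, though they wouldn't prove it. Balanced sexes won't reassure me, since both can disappear into the doe column.

Second, I'll compute each year's R = kids / (does + female yearlings + male yearlings + unsexed yearlings). Moving an animal between those columns now changes nothing.

Third, and this matters most, I must multiply R by the same kinds of animals I divided by. Female kids = 0.5 × R × (A + 2Y), with A adult and Y yearling females at the census when those kids are counted. The half selects daughters, and the 2 supplies the yearling bucks my model lacks.

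Fourth, I'll line up the timing. With kid, yearling and adult survivals SK, SY and SA, the top row becomes [2 × 0.5 × R × SK, 0.5 × R × SY, 0.5 × R × SA], taking R from the autumn being predicted. The doubling sits under kids because they will be that autumn's yearlings. It makes no claim that they reproduce.

Fifth, I'll verify the arithmetic. Suppose there are 140 does, 30 yearlings of each sex and 80 kids. Then R = 0.40, and 0.40 × (140 + 60) gives back 80 kids, or 40 females. Using does alone would give 56, and I would repeat that loss in every forecast year.

Should independent data show that wardens encounter unequal yearling sexes, I'll swap the 2 for one plus males per female. Kids hidden behind rocks remain uncorrected.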